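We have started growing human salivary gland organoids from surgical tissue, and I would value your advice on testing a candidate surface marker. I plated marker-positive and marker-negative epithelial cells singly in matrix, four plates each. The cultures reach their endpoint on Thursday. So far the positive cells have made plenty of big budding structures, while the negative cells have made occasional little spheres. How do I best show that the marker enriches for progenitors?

Those little spheres suggest that other marker-negative clones may be too small to notice. Your marker could predict how much a progenitor grows without predicting whether a cell is one.

On Thursday, note which wells show structures, then dissociate every well into its own secondary colony culture. The seemingly vacant wells matter most, so plate their entire contents. Do likewise for small spheres, and plate a measured fraction of large organoids. Use conditions that support colonies from both populations.

Report two quantities. Progenitor frequency is colony-producing wells over all wells tested. Clone output is colonies over the fraction plated, shown as a distribution with its median. Claim enrichment only if the frequency differs, and see whether that holds when several colonies are required, since an undivided cell might give one.

Inspection misses about half of mouse mammary luminal progenitors, but that says little about the size of any salivary undercount. Find yours by tabulating visibility against colony growth in each fraction. Your conclusion will apply to potential expressed after culture.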